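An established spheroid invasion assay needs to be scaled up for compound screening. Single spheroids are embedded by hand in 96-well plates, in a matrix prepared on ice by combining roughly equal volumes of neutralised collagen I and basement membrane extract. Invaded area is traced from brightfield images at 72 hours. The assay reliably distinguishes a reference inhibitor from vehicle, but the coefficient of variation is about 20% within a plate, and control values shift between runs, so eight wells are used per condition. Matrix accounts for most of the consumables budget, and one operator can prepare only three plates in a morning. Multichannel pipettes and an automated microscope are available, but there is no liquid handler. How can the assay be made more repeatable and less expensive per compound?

I would standardise spheroid size and position first, then cut matrix volume and replicates. Hand embedding is the likeliest source of both the scatter and the slow throughput.

1. Form and embed spheroids in the same well. Seed about 1,000 to 2,000 cells in round-bottom ultra-low attachment plates, spin at 200 g for 3 minutes and culture for three days.

2. Add matrix by multichannel. With the plate on ice, remove medium to a fixed residual volume, around 20 µL, and reverse pipette 40 µL of matrix. Concentrate the mix to allow for this dilution, using high-concentration stocks if needed.

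3. Centre the spheroids at 300 g for 3 minutes at 4°C. Set for 45 to 60 minutes on a prewarmed block at 37°C, then add 100 µL of medium, counting gel volume when dosing.

4. Reduce drift between runs by reserving matrix lots and fixing protein concentrations, pH, time on ice and passage range. Fill edge wells with PBS if a vehicle-only plate shows edge effects.

5. Image at 0 and 72 hours and segment automatically. Exclude poor starting spheroids by preset criteria, and normalise the area gained to six to eight wells each of vehicle and reference inhibitor per plate.

6. Screen at one concentration in triplicate. Retest hits with a dose response and viability stain, since toxicity can resemble invasion inhibition.

Before switching, compare old and new formats on three separate days, aiming for a CV below 15% and a Z′ near 0.5 or better. At a CV of 12%, three wells match the precision of your current eight, saving about 60% of the matrix per compound.

Include a collagen-only arm at about 2 mg/mL, which is much cheaper and worth adopting if invasion and inhibitor response hold up. If cells spread along the plastic, fall back on multichannel transfer onto a thin preset gel layer. I would leave 384-well plates until you have a dispenser.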